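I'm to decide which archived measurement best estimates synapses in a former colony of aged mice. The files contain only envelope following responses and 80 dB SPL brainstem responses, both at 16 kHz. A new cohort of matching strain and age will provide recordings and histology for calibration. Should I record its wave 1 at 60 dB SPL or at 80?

Judging a technique only at high drive can sell it short. With broad synapse loss, wave 1 predicts better at 60 than at 80, possibly because excitation stays more local, and it roughly catches up with the best envelope response. That would matter if I were ranking the techniques in general.

My choice, though, is between two sets of existing files. However well 60 performs, those mice can't be recorded again, and a 60 dB equation can't be applied to 80 dB amplitudes. Any penalty from loudness belongs in my comparison. I'll calibrate at 80, reproduce the archived envelope stimulus, and use whichever gives the lower cross-validated error.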